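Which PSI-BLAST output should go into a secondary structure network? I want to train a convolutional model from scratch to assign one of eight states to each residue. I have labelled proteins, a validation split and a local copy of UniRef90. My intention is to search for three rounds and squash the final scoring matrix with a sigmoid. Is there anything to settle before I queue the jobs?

Save every round, and make the first two your starting input. Each produces a profile with 20 log-odds scores per residue. Put those side by side, untransformed, for 40 features.

The reason is that your recipe gives up accuracy in SecNet, a convolutional network for this task. There, round 3 alone trails the stacked early rounds by almost two percentage points, and the sigmoid costs roughly half a point.

Findings vary from lab to lab, so test this before the full run. Search a subset with `-num_iterations 3 -save_each_pssm -save_pssm_after_last_round`, writing profiles with `-out_ascii_pssm`. Train on round 1, round 3 and rounds 1 and 2 together, each with and without the sigmoid, using a few seeds. Score everything on the same validation proteins. Estimate noise by repeatedly resampling those proteins, using the same draw for every model.

Add proteins if the noise could conceal a gap you care about. Then use the clear winner, or the cheaper recipe if they tie.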